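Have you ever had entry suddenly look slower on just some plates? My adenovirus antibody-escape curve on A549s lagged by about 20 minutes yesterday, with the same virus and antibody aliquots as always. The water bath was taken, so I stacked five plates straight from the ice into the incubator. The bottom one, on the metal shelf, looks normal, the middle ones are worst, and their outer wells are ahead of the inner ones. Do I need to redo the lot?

That pattern points strongly to slow warming in the stack, and you probably only need to repeat the four upper plates. The bottom plate drew heat directly from the metal shelf, while the middle ones were insulated by cold plastic and trapped air, so they warmed from the edges inward. Adenovirus barely internalizes in the cold, and a stack can easily take an extra 20 minutes to warm. Bad virus or antibody wouldn't produce an effect that follows position.

Keep the bottom plate if it has its own controls and both its inner and outer wells match your earlier runs. I wouldn't trust the kinetics from the others, including the top one, or rescue them by subtracting 20 minutes, because each well had its own delay. If each plate was a separate time point, or you need to compare conditions across plates, redo the whole set.

For the repeat, use the water bath if you can, with the plate bottoms touching the water and no air trapped beneath. Otherwise, lay the plates in a single layer on metal blocks that have been in the incubator for at least an hour, or directly on the shelf, since that worked yesterday. Replace the cold medium with 37°C medium and call that time zero, doing the same for every plate. This may bring the curve slightly earlier than usual if you normally warm them in their cold medium. Stagger the starts by a couple of minutes so the antibody goes on punctually, and include time-zero antibody and no-antibody wells on each plate.

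To check the setup without using cells, chill a spare plate containing your usual volume and put a fine temperature probe in a center well and an edge well as it warms. Both should approach 37°C within a few minutes. If they do and the lag persists, check the confluence and passage number of the A549s next.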